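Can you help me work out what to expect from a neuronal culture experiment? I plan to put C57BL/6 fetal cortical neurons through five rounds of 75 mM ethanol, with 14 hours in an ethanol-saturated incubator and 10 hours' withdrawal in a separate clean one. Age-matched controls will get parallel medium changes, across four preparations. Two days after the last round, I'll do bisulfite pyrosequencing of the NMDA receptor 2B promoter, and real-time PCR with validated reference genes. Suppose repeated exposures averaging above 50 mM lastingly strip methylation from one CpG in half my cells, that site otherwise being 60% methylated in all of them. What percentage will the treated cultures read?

The treated cultures should read about 30% methylation at that CpG, compared with about 60% in the controls.

Pyrosequencing reports the average across all the DNA copies in the sample. Half your cells will have lost methylation at the site and contribute 0%, while the other half remain at 60%, giving (0.5 × 0) + (0.5 × 60) = 30%.

That depends on the exposures averaging above 50 mM, and ethanol can evaporate substantially from warm medium over 14 hours. However, your ethanol-saturated incubator supplies vapour that counters this loss. Starting at 75 mM, the average would have to fall by more than a third to miss the threshold, which is unlikely with that arrangement. The withdrawal periods are part of the intended repeated exposure, and because you have specified a lasting change, the two-day wait will not erase it.

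Expect your four preparations to scatter by a few percentage points around those values, with a drop of about 30 points after treatment.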